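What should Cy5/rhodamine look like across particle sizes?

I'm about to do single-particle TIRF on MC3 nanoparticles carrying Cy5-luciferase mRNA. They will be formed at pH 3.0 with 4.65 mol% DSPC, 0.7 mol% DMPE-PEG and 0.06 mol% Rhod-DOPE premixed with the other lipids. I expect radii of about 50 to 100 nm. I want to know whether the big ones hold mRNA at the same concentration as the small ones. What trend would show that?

Look for a flat Cy5/rhodamine ratio, and read it as relative mRNA per unit volume. In this formulation, both signals rise roughly with radius cubed, so their ratio hardly changes with size.

It is tempting to picture Rhod-DOPE sitting beside DSPC in the shell. That picture predicts that the ratio doubles between 50 and 100 nm, so you would misread a flat line as dilution of the mRNA in larger particles. It also spoils sizing: an eightfold brighter spot has twice the radius, whereas a square root gives 2.8 times.

Correct for bleed-through and evanescent decay first. Then count particles with almost no Cy5 separately. They can make up about a tenth of the population and still be fairly bright in rhodamine.

If you also want area, replace half your PEG-lipid with 0.35 mol% Atto-488-DMPE-PEG, which follows radius squared. For the concentration question, keep your recipe and plot Cy5/rhodamine against the cube root of rhodamine brightness.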